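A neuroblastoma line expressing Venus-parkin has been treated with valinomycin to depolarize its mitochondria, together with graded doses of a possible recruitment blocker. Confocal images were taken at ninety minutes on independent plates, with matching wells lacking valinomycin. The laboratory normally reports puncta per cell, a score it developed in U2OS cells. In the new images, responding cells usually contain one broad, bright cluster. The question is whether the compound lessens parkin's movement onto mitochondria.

Consider an idealized cell of even thickness, with cytoplasmic area C and total reporter fluorescence T. A fraction f of the reporter is recruited into puncta of combined area A, and the rest stays evenly spread.

Mean brightness outside puncta is (1 − f)T/C. Inside, it is that amount plus fT/A. Dividing inside by outside gives a ratio R, which satisfies

(R − 1)A/C = f/(1 − f).

T cancels, which is why the ratio helps correct for expression. If f falls, then R, A or both must fall. The number of puncta never appears. It follows recruitment only when additional parkin makes additional objects. With a single cluster, it steps from zero to one and stays there, distinguishing the controls while concealing partial inhibition.

The procedure follows from this.

1. A must include the whole cluster, so inspect stimulated and unstimulated controls and relax any size limit that rejects large objects.
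2. For each cell, obtain A by adding punctum areas, and R by dividing mean punctum fluorescence by the remaining cytoplasm's mean. Without puncta, A is zero and R is undefined, so report the proportion of such cells.
3. Adopt A and R as primary because of the control morphology, before testing the compound.
4. Real measurements scatter, so compare each measure's control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²), where MAD is 1.4826 times the median absolute deviation across wells.
5. Because f changes with time, check whether ninety minutes suits this line and whether the compound delays the rise.
6. Report A, R and counts across doses and plates, with and without valinomycin.
7. Because A also depends on mitochondrial packing and cell health, inspect the mitochondrial channel and cell numbers.

Lower A and R then support reduced recruitment at ninety minutes. The model is simplified and experimental support is limited, so verify that submaximal valinomycin gives intermediate values.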